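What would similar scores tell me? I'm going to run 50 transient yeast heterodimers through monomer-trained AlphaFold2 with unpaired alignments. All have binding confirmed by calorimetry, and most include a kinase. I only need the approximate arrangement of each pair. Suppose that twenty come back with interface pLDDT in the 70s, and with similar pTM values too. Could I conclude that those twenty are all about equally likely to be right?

Best answer: Most readers will ask whether the proteins bind at all, but your calorimetry settles that.

I'd question treating two self-assessments from one program as independent opinions. They can share a blind spot, so cases that look alike to both may differ plainly on an outside measure. Your twenty could mix approximately correct poses with wrong ones, and you would be writing off a distinction that you could still make.

Interface energy can split these classes better than either score, probably because misdocked chains tend to make little contact. Put each model through Rosetta FastRelax with backbone and side-chain coordinate constraints, unramped, and then through InterfaceAnalyzer with REF15. A cross-interface energy around −16 Rosetta units or below suggests a correct pose even with pLDDT in the 70s. Experience elsewhere is mixed, so confirm the advantage and the cutoff on solved kinase complexes before dividing up your twenty.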